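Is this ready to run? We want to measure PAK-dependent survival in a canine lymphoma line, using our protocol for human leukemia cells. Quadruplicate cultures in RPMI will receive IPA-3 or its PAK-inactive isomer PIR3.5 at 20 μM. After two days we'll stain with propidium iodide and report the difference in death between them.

Not knowing what your blank does by itself is the gap here. Whatever a blank contributes gets taken out of the answer, sometimes reversing its sign. Weathered rock can seem to contain negative amounts of new minerals because the fresh-rock blank extracts so readily, probably owing to crushing.

If PIR3.5 kills your cells, you will likewise underestimate IPA-3. It is mild in many human leukemic lines but much more lethal than IPA-3 in HL-60, so your canine line needs its own test.

First compare vehicle with both compounds at 5, 10 and 20 μM for 48 hours at fixed density, checking exposure through IPA-3's fluorescence at one hour. Proceed if PIR3.5 stays near vehicle, though the difference alone will not prove that PAK is the lethal target. Otherwise, draw no conclusion about mechanism, and use an unrelated PAK inhibitor and genetic depletion.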